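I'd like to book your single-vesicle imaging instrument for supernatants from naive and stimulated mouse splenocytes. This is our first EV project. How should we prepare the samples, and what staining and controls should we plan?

Plan a small pilot with cleared supernatant, stained for CD9, CD81 and one lineage marker. I can't make the booking from this chat, so confirm dates, mouse-compatible chips and fluorescence channels with the facility.

1. Culture 1 to 2 million cells per mL for 24 to 48 hours in medium with EV-depleted serum, using at least three mice split across both conditions. Record cell counts and viability at harvest, since unstimulated splenocytes die readily and shed debris.
2. Spin at 300 × g for 5 minutes, then 2,000 × g for 15 minutes. Keep 0.5 to 1 mL in low-binding tubes, overnight at 4 °C or aliquoted at −80 °C.
3. Test neat, 1:5 and 1:25 samples to find the countable range. If signal is weak or background high, concentrate a larger volume and clean it by size exclusion.
4. Use directly labeled anti-mouse antibodies, adding CD45 for leukocyte origin, CD19 for B cells or MHC II for antigen-presenting cells. Titrate from about 1 to 5 µg/mL, include Fc block, and spin out aggregates first.
5. Include cell-free medium with and without stimulant, antibody-only, isotype, single-stain and detergent-lysed controls, plus known positive mouse EVs.

Run both conditions together with identical settings, and normalize to viable cells. CD81 and CD63 on mouse B cell EVs can vary with the stimulus, so low counts for either need not mean fewer vesicles. This may differ in short, mixed cultures, so compare both with CD9 in the pilot before fixing your capture and staining antibodies. If stimulating with anti-CD3/CD28, avoid secondary antibodies that could recognize the carryover.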